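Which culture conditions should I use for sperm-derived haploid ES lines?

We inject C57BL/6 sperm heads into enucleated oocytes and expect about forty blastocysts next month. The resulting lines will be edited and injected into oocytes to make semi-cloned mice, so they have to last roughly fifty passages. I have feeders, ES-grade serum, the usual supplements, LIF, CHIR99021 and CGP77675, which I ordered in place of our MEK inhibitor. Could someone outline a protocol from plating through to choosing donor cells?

Keep both inhibitors and LIF present from plating onward, but use serum only to get the lines started.

The Src inhibitor combination, called a2i, is not sufficient by itself. Lines left in a2i with serum look good early, then gradually lose paternal methylation at the H19 and IG differentially methylated regions (DMRs) and yield fewer pups. Outgrowths started without serum fail to passage, while serum/LIF without inhibitors gives fewer lines.

1. Add 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF and penicillin/streptomycin to both media below. Always use fibroblast feeders.
2. Remove the zonae and plate the blastocysts in DMEM with 15% fetal bovine serum and standard concentrations of nonessential amino acids, nucleosides, glutamine and β-mercaptoethanol.
3. After one or two passages, move permanently to serum-free DMEM/F12 and Neurobasal (1:1) with N2, B27 and 2 mM GlutaMAX. This step matters most.
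4. Sort regularly for haploid cells.
5. Bisulfite-sequence both DMRs at early and late passages. Global methylation can mislead you, because imprint-depleted 2i cells remethylate their genome in this medium without regaining imprints or developmental potential. Replace such lines.
6. Retest every edited or single-cell clone, since even good lines are mixtures. Choose clones highly methylated at both DMRs, as siblings can differ severalfold in birth rate.
7. Deliver pups by caesarean section. Natural births hide the growth-retarded pups that signal imprint loss.

A well-methylated line need not be retired for passage number alone, and deleting the DMRs appears to add nothing in this medium.

The evidence covers only a few C57BL/6 and hybrid lines to about passage 60, so rely on your own assays. Serum is the likely culprit, although the switch changes other ingredients too. Rasgrf1 methylation can still be lost and needs its own assay if it matters to you. Long-term feeder-free culture, maternal imprints and other species are untested.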